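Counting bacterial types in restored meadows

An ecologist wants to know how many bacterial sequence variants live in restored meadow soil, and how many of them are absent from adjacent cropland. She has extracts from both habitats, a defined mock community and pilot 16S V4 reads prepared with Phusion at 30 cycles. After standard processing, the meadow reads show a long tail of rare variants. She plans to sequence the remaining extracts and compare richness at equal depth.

Richness depends on the PCR, because every undetected chimera can count as another variant. These molecules form when partial products prime on related templates. Equalising depth does not eliminate them, and Phusion's fidelity is no assurance: an accurate enzyme can make several times more chimeras than a less accurate one. Denoising corrects most miscopied bases, whereas many chimeras escape detection.

Before counting, the ecologist should therefore amplify her mock and both soil types with Phusion, AccuPrime and KAPA HiFi, at 30 cycles and fewer. This shortlist has narrow support, so her own measurements must decide.

She constructs all two-parent chimeras from the mock sequences and marks reads that match one at least three bases better than any reference. Marked reads divided by total reads, times 100, gives the chimera percentage. She also checks her caller's detection of marked reads, and base errors in unmarked reads before and after denoising.

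She then prepares every library with the enzyme that best combines few chimeras, low denoised error and adequate yield, using minimal cycling. Soil rates may differ from mock rates, so the mock percentage cannot simply be subtracted from richness.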